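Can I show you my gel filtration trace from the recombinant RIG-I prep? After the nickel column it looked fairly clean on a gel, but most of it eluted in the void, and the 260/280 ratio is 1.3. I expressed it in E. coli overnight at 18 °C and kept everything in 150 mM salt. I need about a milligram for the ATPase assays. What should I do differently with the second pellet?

Your RIG-I is most likely bound to bacterial RNA, which gathers it into large complexes. Clean protein has a 260/280 near 0.6, so 1.3 means substantial nucleic acid, and 150 mM salt won't remove it. I wouldn't assay the void material, since that RNA could activate the ATPase. Do send the trace, particularly if there's a later shoulder.

Lyse the second pellet in 25 mM HEPES pH 7.5, 500 mM NaCl, 10% glycerol, 20 mM imidazole and 0.5 mM TCEP with protease inhibitors. Add a salt-tolerant nuclease and its recommended magnesium. If you only have Benzonase, digest at 150 mM salt with 25 U/ml and 2 mM MgCl2 for 30 to 60 minutes in the cold, then raise the salt. Avoid RNase A, as carryover could destroy your assay ligands.

On the nickel column, wash with 10 to 20 column volumes containing 1 M NaCl, then return to 300 mM for elution. Add a heparin step, which is good at separating RIG-I from residual RNA. Dilute to about 150 mM salt just before loading and elute with a gradient to 1 M. Finish on Superdex 200 in 150 mM salt with 5% glycerol and TCEP. The monomer is about 106 kDa and should elute around 12 to 13 ml on a 10/300 column.

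Check the ratio at each step, aiming for 0.7 or below. If it stays high, repeat the high-salt wash and nuclease treatment. If it falls but the protein remains in the void, you have aggregation too, so keep it cold, below about 2 mg/ml, and spin before loading. Failing that, express a SUMO fusion with 0.1 to 0.2 mM IPTG.

I'd try a quarter of the pellet first. You may need less than you think, as a 50 µl reaction at 50 nM uses under 0.3 µg. Freeze single-use aliquots, and check that activity is low without RNA and rises strongly with 5′-triphosphate dsRNA.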